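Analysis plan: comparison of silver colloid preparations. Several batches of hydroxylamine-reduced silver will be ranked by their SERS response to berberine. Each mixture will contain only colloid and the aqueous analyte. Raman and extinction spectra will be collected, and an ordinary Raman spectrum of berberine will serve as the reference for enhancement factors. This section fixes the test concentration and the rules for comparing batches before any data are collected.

Most analysts would begin with at least 10 µM berberine to fill the surface. We will not, because the analyte governs aggregation in these mixtures. The response is expected to crest near 1 µM, fall severalfold at 10-100 µM and be absent at 0.1 µM.

Since that optimum is approximate, we will first test one batch at each decade from 0.1 to 100 µM and add intermediate points around the highest response. The outcome will be the 1242-1308 cm⁻¹ band area, recorded directly after mixing. Several normalised bands will be checked for a common trend, which would argue against reorientation.

The dose giving the strongest extinction near 700 nm will corroborate the choice. Monolayer estimates are too uncertain to be used, and aggregation alone will not count because it persists in overdosed samples.

All batches will then be ranked at the selected concentration by (I_SERS/c_SERS)/(I_Raman/c_Raman), where I is band area and c is concentration. Differences within the usual 5-10% scatter will be treated as unresolved. Weak batches will be retested with less berberine before exclusion.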